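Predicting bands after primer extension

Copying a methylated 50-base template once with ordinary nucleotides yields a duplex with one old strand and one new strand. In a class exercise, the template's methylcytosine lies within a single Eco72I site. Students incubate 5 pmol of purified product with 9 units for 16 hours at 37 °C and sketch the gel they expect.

The sketch should show both full-length DNA and cleavage products. At 1.8 units per pmol for this period, Eco72I cuts roughly half of a hemimethylated duplex, whether the top or bottom strand bears the methyl. Unmethylated DNA is wholly digested, and near-complete resistance requires both methyls. Predicting one intact band because the methyl neighbors the cut, or because the enzyme is in modest excess, greatly underestimates cleavage.

The proportion is approximate and may vary with flanking sequence. Establish it by digesting synthetic duplexes methylated on neither strand, each strand alone and both.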